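An assay that needs one chemical feature overlooks targets lacking it.

A silver-development stain can leave brain sections blank although mass spectrometry finds metal there, probably because only certain inorganic deposits develop.

Likewise, sequencing that captures monophosphate RNA ends misses cuts leaving hydroxyls. In a Bacillus mutant, these register only after trimming, two nucleotides away. Both methods count just part of their target.

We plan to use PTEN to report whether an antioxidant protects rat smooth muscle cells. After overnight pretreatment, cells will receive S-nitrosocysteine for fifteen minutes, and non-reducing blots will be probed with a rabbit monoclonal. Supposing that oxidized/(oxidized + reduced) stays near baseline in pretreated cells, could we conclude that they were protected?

The parts match as follows.

- The stain and the capture step correspond to the antibody.
- Unreactive metal and hydroxyl ends correspond to poorly recognised PTEN.
- A blank section corresponds to a low ratio, which could credit a useless antioxidant.

Protection would be unproven. S-nitrosocysteine can oxidize PTEN into a form that one common monoclonal detects weakly, probably because its epitope is hidden. Unlike the parallels, this needs no second detector. Measure reduced-band loss against total protein, with and without antioxidant, each relative to its unexposed control. Protection should lessen that loss. Confirm in split lysates that 20 mM DTT restores the band and 20 mM ascorbate does not, allowing 30 minutes at 25°C in darkness.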